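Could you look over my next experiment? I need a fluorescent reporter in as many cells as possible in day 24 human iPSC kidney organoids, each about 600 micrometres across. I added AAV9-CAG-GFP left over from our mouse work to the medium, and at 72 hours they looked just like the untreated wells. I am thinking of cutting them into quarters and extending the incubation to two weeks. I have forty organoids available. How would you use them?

Get the same CAG-GFP cassette packaged in AAV6, and leave the organoids whole. AAV9 earned its reputation in animals and barely labels human renal epithelial cells even as a flat layer, so exposing more surface is unlikely to solve this. AAV6 can give fluorescence across nearly a whole organoid within three days.

1. Dissociate four organoids to estimate cells per organoid.
2. Divide the rest among AAV6, AAV2, AAV9 and no vector, suspended singly in a low-adhesion 96-well plate.
3. Add 100,000 vector genomes (vg) per cell. For 50,000 cells and a stock at 1 × 10^12 vg/mL, that is 5 microlitres.
4. At 72 hours, image everything. Dissociate six per group and measure GFP in live single cells against the no-vector control.
5. Section the other three, staining with LTL for proximal tubules and for PODXL to identify podocytes.

Support for AAV6 in organoids is still thin, so let your sections tell you whether the centre and both lineages are covered. Consider cutting or waiting only if every capsid disappoints.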